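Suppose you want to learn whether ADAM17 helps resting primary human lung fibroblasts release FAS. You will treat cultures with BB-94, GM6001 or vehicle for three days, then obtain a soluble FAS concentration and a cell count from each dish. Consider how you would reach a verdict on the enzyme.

**1. Would a small drug effect exclude ADAM17?**

No. In unstimulated primary human vascular smooth muscle cells, both compounds reduce soluble FAS only slightly, yet ADAM17 knockdown reduces it. Whether fibroblasts behave alike needs checking.

**2. What should follow a small effect?**

Deplete ADAM17 with two independent shRNAs in separate cultures, include a non-targeting control, and verify depletion by blot. Measure FAS per cell in 72-hour medium, beside drug and vehicle cultures handled identically. Assay a known ADAM17 substrate too, and distrust a negative from any treatment that fails to lower it.

**3. Why can the two tests disagree, and does the reason alter your next step?**

The cause is unsettled. The drugs might fail to stop real cleavage, as their activity in the smooth muscle cultures is unconfirmed. Or they might work, while knockdown indirectly lowers spliced or vesicle-borne FAS. Either way, knockdown comes next. If both shRNAs lower release, retain ADAM17, and examine splice forms, vesicles and rescue before claiming that it cuts FAS.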